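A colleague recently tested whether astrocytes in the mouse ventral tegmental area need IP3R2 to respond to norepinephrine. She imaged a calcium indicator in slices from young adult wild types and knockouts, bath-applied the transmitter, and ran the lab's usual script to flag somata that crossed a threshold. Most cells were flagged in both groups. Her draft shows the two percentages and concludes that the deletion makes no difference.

Her percentages cannot support that conclusion, because a weak response and a huge one each earn a single flag. In this region, losing IP3R2 can turn large oscillations into a shallow, persistent rise about one third as tall while leaving most cells above threshold. Responding knockouts also need not mean faulty genotyping, since other IP3 receptors probably contribute.

She should begin by verifying in the raw wild-type traces that the flags mark real, drug-linked rises. Labs disagree over whether these somata respond at all, and the disagreement remains unexplained.

Next, using cells chosen regardless of activity, she should recalculate (F − F0)/F0 against a constant pre-application baseline, as a moving one can flatten slow signals. Each slice should be aligned to the moment its whole-field signal climbs two standard deviations above the baseline mean. For the ensuing minute, she should report maximum amplitude and integrated area relative to wild type, with traces showing the shape. The knockout pattern has little independent confirmation, so this reanalysis must decide whether it holds in her tissue.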